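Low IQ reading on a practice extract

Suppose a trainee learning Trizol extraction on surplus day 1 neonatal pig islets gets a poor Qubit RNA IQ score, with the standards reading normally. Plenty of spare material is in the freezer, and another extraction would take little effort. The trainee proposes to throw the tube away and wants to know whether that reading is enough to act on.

Most people would discard the tube and extract another, and that is the right response here.

The trouble with IQ arises when it is used to approve a sample. RNA from neonatal pig islets, especially on culture days 0 and 1, can be severely degraded and still score acceptably. Limited evidence indicates that it then amplifies poorly, inviting a false conclusion of low expression. That is why electrophoresis is needed before such RNA is accepted for RT-qPCR.

Here the score is being used to reject a sample that is easy to replace. A discarded tube cannot put degraded RNA into an assay. Even if the reading were too harsh, the only loss would be a little time and some surplus tissue. It makes no difference to this decision whether the score reflects the starting material or the trainee's handling, and a Bioanalyzer run to confirm it would gain little.

Record the reading, discard the extract without further testing, and take out another aliquot.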